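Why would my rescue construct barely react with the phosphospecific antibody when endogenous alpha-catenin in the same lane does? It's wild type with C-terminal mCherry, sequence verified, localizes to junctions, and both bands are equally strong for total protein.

My best bet is that the fusion really is less phosphorylated because mCherry interferes. Alpha-catenin's C terminus contains the actin-binding domain, so a tag there could alter conformation or kinase access, even at a distant site. Junctional localization doesn't exclude this, since recruitment depends mainly on N-terminal binding to beta-catenin.

First check where the epitope lies and which species and isoform you cloned. A verified cDNA can still differ from the host protein around the phosphosite, and an epitope at the extreme C terminus could be disrupted by the fusion. In either case, the protein might be phosphorylated but poorly recognized. Less likely, much of the fusion sits in a poorly phosphorylated cytosolic pool, which fractionation would reveal and lower expression might fix.

The most useful experiment is to express the same cDNA untagged beside the fusion, ideally in knockout or depleted cells. Lyse with phosphatase inhibitors, and include a lambda phosphatase control without inhibitors to confirm that the endogenous signal is phosphodependent. That band should also fall with depletion, otherwise it may be a cross-reacting protein.

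If removing mCherry restores the signal, rescue with untagged protein and an IRES fluorescent marker, since even a small epitope at that end might interfere. For pulldowns, you can recover the cadherin-bound pool through E-cadherin or beta-catenin. For imaging, try an N-terminal tag or a flexible linker of about 15 residues, then recheck phosphorylation against the untagged protein. If untagged protein stays negative, use Phos-tag gels or mass spectrometry to measure phosphorylation independently of the antibody.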